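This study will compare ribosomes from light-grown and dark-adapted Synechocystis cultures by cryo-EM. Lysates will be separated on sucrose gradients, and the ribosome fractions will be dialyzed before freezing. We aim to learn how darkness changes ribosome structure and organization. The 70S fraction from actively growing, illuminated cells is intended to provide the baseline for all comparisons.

The baseline will be examined for dimers before full data collection. Synechocystis has a long-form hibernation promoting factor (HPF), as does Lactococcus lactis. In one or more strains of the latter, dialyzed 70S fractions show numerous 100S dimers on grids even when the cells were growing exponentially. That does not establish the same behavior in Synechocystis, but it means peak position alone cannot qualify our control.

We will count a few hundred ribosomes in uncrowded regions of a grid made after dialysis. Only pairs connected through their 30S subunits will be scored, with the connection verified by 2D classification. Counts will be reported as grid frequencies, without conversion to proportions in solution.

Should dimers be common, we will withdraw the fraction as a monomer control and consider its particles for dimer reconstruction. We will then try light-grown cells lacking HPF, subject to the same inspection. Should dimers be rare, we will record their frequency and adopt the light-grown wild-type fraction as the baseline.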